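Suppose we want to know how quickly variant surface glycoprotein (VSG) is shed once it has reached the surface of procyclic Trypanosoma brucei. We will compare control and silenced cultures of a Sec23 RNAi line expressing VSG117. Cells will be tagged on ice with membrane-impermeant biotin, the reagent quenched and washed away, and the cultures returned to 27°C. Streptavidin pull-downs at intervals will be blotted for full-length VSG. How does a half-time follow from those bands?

Let B(t) be the amount of biotinylated, full-length VSG on the cells. If tagged molecules are added at rate a(t) and lost with first-order constant k, then

dB/dt = a(t) − kB.

The fading of the band gives k directly when a(t) is zero. That condition deserves attention in these cells. When they are pulsed with [35S]Met/Cys and chased by dilution alone, labeled VSG keeps increasing for about half an hour, most likely through continued translation with leftover label. Early loss is hidden, and such a chase needs cycloheximide from its start in both cultures.

Here, however, the tag is attached chemically, and the reagent is quenched and removed before the clock starts. VSG made afterward carries no biotin and does not enter the pull-down. Therefore a(t) = 0, and integration gives

B(t) = B(0) exp(−kt).

For each culture, plot ln[B(t)/B(0)] against time, take k as the negative of the slope, and calculate the half-time as ln(2)/k. Run the incubation in ordinary medium without cycloheximide, and fit from time zero.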